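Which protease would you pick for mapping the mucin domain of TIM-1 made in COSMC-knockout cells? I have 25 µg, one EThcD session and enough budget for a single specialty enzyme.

I'd pick the mucinase SmE, which accepts Tn and cuts densely glycosylated stretches like those in TIM-1. If you can't source it, buy StcE. IMPa also accepts Tn but struggles with adjacent glycosites, and OpeRATOR needs extended glycans.

Reduce and alkylate 10 µg, then digest overnight at 37°C in 50 mM ammonium bicarbonate at about 1:10 enzyme to protein. Add sialidase and PNGase F if you have them, and treat half with trypsin afterward for overlapping coverage. Check digestion of 1 µg on a gel before your session, keeping the remaining protein in reserve.

Trigger EThcD from the HexNAc ion at m/z 204.087, and start the gradient near 2% acetonitrile, since short glycopeptides elute early. Search with nonspecific cleavage, allowing several GalNAcs per peptide. Also allow Hex1HexNAc1 (+365.1322 Da), since COSMC is only the synthase's chaperone and minor core 1 can persist. Your line may have none, so check hits for m/z 366.140 and site-localizing fragments.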